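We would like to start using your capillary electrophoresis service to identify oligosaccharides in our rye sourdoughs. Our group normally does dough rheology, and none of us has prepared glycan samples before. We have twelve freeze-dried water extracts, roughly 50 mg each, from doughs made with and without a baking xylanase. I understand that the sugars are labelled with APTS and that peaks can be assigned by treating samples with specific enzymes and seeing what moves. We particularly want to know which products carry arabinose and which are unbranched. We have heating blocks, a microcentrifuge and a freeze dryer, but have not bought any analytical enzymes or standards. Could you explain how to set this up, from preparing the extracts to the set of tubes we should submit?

Start with one control and one xylanase-treated extract. Buy xylose to xylohexaose standards, a maltodextrin ladder, and two arabinofuranosidases: a GH51 and a GH43 specific for doubly substituted xylose.

Dissolve 5 mg in 1 ml water, heat at 95 °C for ten minutes to stop native enzymes, and spin. Prepare three 20 µl portions in ammonium acetate, pH 5.5: untreated, both arabinofuranosidases, and amyloglucosidase (also worth buying, as starch fragments crowd the trace). Incubate overnight at 40 °C, heat again and freeze-dry.

Submit those six tubes, enzyme-only blanks and the standards for APTS labelling, confirming quantities when booking. Peaks moved by arabinofuranosidases carry arabinose, while those matching xylo-oligosaccharide standards and surviving both treatments are probably unbranched. Once the pilot works, prepare the other ten.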